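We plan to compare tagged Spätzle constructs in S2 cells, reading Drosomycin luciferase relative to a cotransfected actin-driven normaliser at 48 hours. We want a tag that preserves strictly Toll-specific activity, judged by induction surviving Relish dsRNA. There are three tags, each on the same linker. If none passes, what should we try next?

Most people would suspect uneven transfection, but your normaliser already corrects for that. I'd examine the assumption that your knockdown shuts just one route. Removing something used by two processes stops both, and the one you aimed at gets the credit. Catalytic mutations in a membrane protease can do this, destroying protective binding along with cleavage and falsely implicating proteolysis.

For you, Relish may be that shared piece, so good constructs would seem to signal through Imd and be needlessly rebuilt. Spätzle-induced Drosomycin activity can require Relish together with Dorsal, possibly through cooperation at the promoter, while upstream Imd components are unnecessary. Other labs' experience is mixed, so check using untagged Spätzle in your cells.

Then retest the same tags with MyD88 dsRNA and with Imd or Kenny dsRNA. Make sure the latter suppress an Attacin A reporter after four hours with heat-killed E. coli. Accept constructs whose induction needs MyD88 and survives those upstream Imd knockdowns.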